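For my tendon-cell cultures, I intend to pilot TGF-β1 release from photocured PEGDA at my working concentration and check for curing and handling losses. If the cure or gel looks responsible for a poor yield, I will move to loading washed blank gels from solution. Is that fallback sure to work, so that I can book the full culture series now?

Soaking is my best first try, but the procedure is known to work for IL-4, and I must check it with TGF-β1. I do need a fallback: at tens of µg/mL, either cytokine cured into 4 kDa PEGDA with Irgacure 2959 shows under 2% release into PBS, however freely concentrated lysozyme leaves 575 Da gels. I'll keep my loss controls, run soaked and cured-in gels together in identical medium, and measure activity alongside ELISA. I'll book the series when one route delivers enough active TGF-β1.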